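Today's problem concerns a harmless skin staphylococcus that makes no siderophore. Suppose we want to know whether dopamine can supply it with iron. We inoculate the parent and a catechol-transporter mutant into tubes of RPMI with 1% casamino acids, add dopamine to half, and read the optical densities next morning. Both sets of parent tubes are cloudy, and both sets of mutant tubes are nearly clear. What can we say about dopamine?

We can say very little yet. Look at the tubes without dopamine. Why should a catechol transporter matter there? Casamino acids are digested casein, and commercial preparations can bring along catechol-like iron carriers. We may have fed our negative control the very sort of thing we meant to test. Nobody has established the active compound or how many products contain it, so we check ours.

Leave out dopamine, wash both strains, and grow them with and without the digest. Duplicate those conditions with about 20 µM ferric chloride. If the digest puts the parent ahead and iron erases its lead, suspect a carrier, and confirm by putting the transporter gene back.

Then move to plain RPMI, adding purified amino acids only if necessary. You want both strains struggling without ligand, both thriving on excess iron, and only the parent rescued by a known catechol. Now ask about dopamine. Subtract each strain's blank-corrected density without it from the density with it. A benefit that drops in the mutant and reappears on complementation belongs to the transporter.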